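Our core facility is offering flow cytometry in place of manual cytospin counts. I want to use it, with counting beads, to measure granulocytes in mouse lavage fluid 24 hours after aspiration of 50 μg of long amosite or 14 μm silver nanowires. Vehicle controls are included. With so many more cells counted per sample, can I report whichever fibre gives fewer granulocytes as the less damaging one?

Your cytometer will be reading the same wash that would have gone onto a cytospin. However precisely it counts, it receives only free airspace cells and learns nothing about thickened interstitium or infiltrates around vessels and bronchioles. With your dose and timing, amosite can give the smaller granulocyte yield while producing the worse lesions.

Use well-replicated groups, send the wash from one lung to the cytometer and record its volume. Fix the opposite lung unwashed for blind lesion scoring, and stain both for neutrophils. If the measures put the fibres in opposite orders, try presenting them side by side with no overall winner.

Should the results support it, you could safely write, "Amosite yielded fewer lavage granulocytes but had higher lesion scores." Writing "amosite was less damaging" from the count would go too far. So would "congestion trapped the granulocytes" on the strength of that mismatch alone, since the count might be perfectly correct. Book the cytometer, and save one lung from each mouse for sections.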